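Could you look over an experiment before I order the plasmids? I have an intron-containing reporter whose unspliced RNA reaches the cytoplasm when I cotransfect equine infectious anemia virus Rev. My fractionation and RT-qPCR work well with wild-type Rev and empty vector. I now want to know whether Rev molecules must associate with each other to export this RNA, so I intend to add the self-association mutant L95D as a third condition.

Order L95D with an SV40 nuclear localization signal (NLS) fused to its C-terminus, ahead of the stop codon. The substitution also disrupts nuclear localization, so the unfused protein fails even on RNAs that tolerate poor multimerization. Your reporter would look dependent either way.

Here is the plan I would follow.

1. Locate the residue by aligning your strain's sequence. If you can, also order wild-type Rev-NLS and E109K, which localizes normally but keeps some self-association and can miss dependence.
2. Confirm nuclear staining, and test self-association by co-immunoprecipitating differently tagged copies.
3. Add a short Rev-dependent transcript that should stay active and a long one that should be impaired. Losing both suggests a general defect.
4. Titrate Rev, measuring cytoplasmic, nuclear and total RNA against wild type and empty vector for each transcript.

The NLS restores localization only partly, so infer dependence only when your reporter suffers clearly more than the short control. Restrict the conclusion to that reporter, since longer RNAs tend to need multimerization more.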